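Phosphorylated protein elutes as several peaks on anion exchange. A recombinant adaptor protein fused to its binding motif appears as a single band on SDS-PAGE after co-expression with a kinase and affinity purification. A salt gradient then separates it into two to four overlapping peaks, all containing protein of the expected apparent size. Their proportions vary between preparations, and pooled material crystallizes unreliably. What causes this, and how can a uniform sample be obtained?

The likeliest cause is heterogeneous phosphorylation. Each phosphate adds negative charge but only 80 Da, so forms that run together on SDS-PAGE separate on anion exchange. If the adaptor is a dimer, even one partly occupied site gives three species.

Run intact mass and a Phos-tag gel on each peak, then treat an aliquot with lambda phosphatase and rerun the column. Collapse to one early peak confirms the cause, although a tightly bound motif can resist digestion. If the masses match, check for different oligomers by size exclusion, including tethered motifs bridging neighbouring molecules. Small mass losses suggest terminal clipping, which calls for protease inhibitors and a faster prep.

If phosphorylation is incomplete, finish it in vitro with purified kinase, 1 mM ATP and 10 mM magnesium chloride at 30 °C, following a time course by mass. If there are extra phosphates, map them and mutate those sites to alanine or trim the flexible regions carrying them. Include the linker in that search, since an overexpressed kinase may also modify serines or threonines there. Where co-expression stays erratic, express the protein alone and phosphorylate it afterwards.

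Finally, remove the tag and run a high-resolution Q column with a shallow gradient over 30 to 40 column volumes. Pool narrowly by mass, polish by size exclusion and screen each species separately. The fallback is the unfused adaptor with a two- to fivefold excess of synthetic phosphopeptide.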